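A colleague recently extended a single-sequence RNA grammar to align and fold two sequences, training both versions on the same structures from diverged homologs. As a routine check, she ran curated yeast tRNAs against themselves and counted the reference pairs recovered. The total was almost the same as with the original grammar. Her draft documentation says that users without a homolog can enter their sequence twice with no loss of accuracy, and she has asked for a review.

A sequence compared with itself shows perfect conservation even where it is unpaired. If training has linked conservation to pairing, the new grammar will propose additional pairs, and counting only recovered reference pairs cannot reveal the wrong ones. Her result is therefore just what an overcalling model would give.

She should rescore the existing output for positive predictive value (PPV), meaning correct pairs over predicted pairs, and report it beside sensitivity, meaning correct pairs over reference pairs. A PPV deficit of around 7–10 points would be unsurprising. She should also compare sensitivity/PPV between versions, since an increase means more pairs called per true pair. Adding runs with diverged homologs, scored on the yeast targets only, would show what an informative partner contributes.

Her own numbers should decide the matter, as the effect has little testing across grammars and the conservation account remains an inference. Unless PPV holds up, the documentation should recommend partners of about 55–80% identity and send users who have none to the original grammar.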